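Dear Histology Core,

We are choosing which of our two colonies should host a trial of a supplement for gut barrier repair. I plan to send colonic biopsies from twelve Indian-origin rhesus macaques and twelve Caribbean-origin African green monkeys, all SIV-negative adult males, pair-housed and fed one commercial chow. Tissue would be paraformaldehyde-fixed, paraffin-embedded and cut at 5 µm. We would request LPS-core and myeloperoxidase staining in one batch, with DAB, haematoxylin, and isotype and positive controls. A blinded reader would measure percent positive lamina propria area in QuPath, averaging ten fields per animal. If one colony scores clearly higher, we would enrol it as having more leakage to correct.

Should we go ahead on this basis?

Before LPS becomes a brown pixel, it has to be made by gut bacteria, cross the epithelium, remain in the tissue and bind our antibody. We want to compare only the crossing, so the other steps need to be similar between colonies.

The source is already a difficulty. Rhesus macaques and African green monkeys can carry quite different bacterial communities on the same chow. LPS cores also vary, and commonly used core antibodies recognize E. coli and its relatives while potentially missing much of the LPS from groups such as Prevotella. A colony carrying more recognizable LPS could stain more strongly through an equally sound barrier. Isotype and positive controls show that the stain works, but cannot reveal that imbalance.

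After crossing, LPS may be held in macrophages, degraded or carried away in blood and lymph. Our section captures only what remains, so a species that clears it quickly could look less leaky. Processing may remove some too, although shared fixation and batch staining make that a smaller concern. Matching sex, housing and SIV status removes other differences without equalizing bacterial supply or clearance.

Could myeloperoxidase settle it? It mainly reports neutrophils, whose recruitment depends on both the host species and its bacteria. More enterobacteria could raise both stains together, so agreement would not establish greater permeability. We could then enrol a colony with little barrier defect for the supplement to repair.

I would make one change before enrolment: base the choice on passage of a defined tracer, such as 4 kDa fluorescent dextran, across fresh colonic biopsies in small-aperture Ussing chambers, keeping the histology as supporting evidence. Both colonies then face the same molecule at the same concentration. I am fairly confident that staining alone risks misranking them, though I cannot predict in which direction.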